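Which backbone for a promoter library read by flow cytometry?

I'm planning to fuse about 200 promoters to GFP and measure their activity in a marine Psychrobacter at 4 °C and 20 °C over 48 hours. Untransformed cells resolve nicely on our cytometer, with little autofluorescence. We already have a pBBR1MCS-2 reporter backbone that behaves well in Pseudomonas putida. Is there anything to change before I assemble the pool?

You may need to change the replicon. Good behavior in Pseudomonas doesn't guarantee that pBBR1MCS-2 will replicate in Psychrobacter, and if your isolate can't copy it, you could deliver the entire library and get nothing to measure. This isn't universal. Labs have had different outcomes for unknown reasons, and at least one strain can be complemented with the unmodified vector.

Unless someone has already validated a plasmid in your isolate, I'd use a mobilizable native-replicon shuttle such as pPS-BR. You could also adapt your reporter by inserting a Psychrobacter plasmid's replication gene with its own promoter and origin. Pick one that isn't closely related to any resident plasmid.

Try the backbone before adding promoters. Conjugate the shuttle and your present vector separately into the marine isolate, and count transconjugants per recipient. If only the shuttle gives colonies, replication is the likely obstacle. If neither does, use your P. putida to check that the pBBR1 donors transfer.

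Finally, recover intact plasmid and score the resistant fraction after 48 antibiotic-free hours at each temperature. Cells that lose the plasmid go dim, which could pass for weak promoter activity.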